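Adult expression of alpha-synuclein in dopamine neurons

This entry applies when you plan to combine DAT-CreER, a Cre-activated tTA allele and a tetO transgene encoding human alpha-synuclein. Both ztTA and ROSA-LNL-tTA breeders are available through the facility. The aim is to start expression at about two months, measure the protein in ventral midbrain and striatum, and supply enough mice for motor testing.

1. Breed a small complete cross before committing to a colony. Reporter efficiency is an unsafe guide to other proteins: ztTA reportedly leads with a fluorescent reporter, yet for unknown reasons gives no detectable cortical human amyloid precursor protein (APP) from tetO-APP under CaMKIIα-CreER or Thy1-CreER.

2. Try ROSA-LNL-tTA first, or both converters if space permits. It gives two to three times endogenous APP in those crosses, but the ranking is untested for your driver and responder, so let your own blot decide.

3. Assign about four triple heterozygotes to induction and four to no induction, and keep nontransgenic littermates. The uninduced triples reveal leak of the actual protein, which a Cre reporter can misrepresent.

4. At eight weeks, start with freshly made tamoxifen at 180 mg/kg intraperitoneally daily for five days, under your approved animal protocol. Budget for losing roughly a tenth. Keep the pilot young, as losses in year-old mice can reach about half.

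5. Dissect ventral midbrain and striatum 14 days after the first dose. Using whole brain would dilute the targeted neurons and their terminals.

6. Blot about 30 μg of RIPA-extracted protein for human alpha-synuclein, total alpha-synuclein and GAPDH. Include a known positive lysate so that you can tell a failed blot from a failed cross. For fold expression, divide total alpha-synuclein/GAPDH by the mean of that ratio in nontransgenic mice.

7. If uninduced triples show human protein, test animals without CreER. This reveals whether the leak depends on the driver.

8. If human protein appears only in the positive lane, repeat the genotyping and test stop-cassette excision by PCR to locate the break. Without excision, examine the induction and driver. With excision, examine tTA and the responder, or switch converter.

9. If the protein appears only after induction and reaches the level your project needs, keep that converter and breed the motor-testing cohort.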